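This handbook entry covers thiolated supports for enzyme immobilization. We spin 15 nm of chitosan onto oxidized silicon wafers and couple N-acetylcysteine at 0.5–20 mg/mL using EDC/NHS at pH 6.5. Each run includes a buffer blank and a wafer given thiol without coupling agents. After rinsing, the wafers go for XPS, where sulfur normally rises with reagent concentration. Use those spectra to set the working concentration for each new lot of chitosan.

1. Note the substrate. On gold, excess thiol can apparently displace ultrathin chitosan by binding the metal, making high sulfur a possible sign of coating loss. Silicon oxide does not bind thiols this way, so the usual sulfur comparison applies.
2. Multiply total sulfur by the S 2p area fraction near 164 eV, because oxidized sulfur provides no useful thiol.
3. Compare with the wafer lacking coupling agents, because adsorbed reagent also contributes sulfur.
4. Adopt the lowest concentration at which loading levels off, since going higher only wastes reagent.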